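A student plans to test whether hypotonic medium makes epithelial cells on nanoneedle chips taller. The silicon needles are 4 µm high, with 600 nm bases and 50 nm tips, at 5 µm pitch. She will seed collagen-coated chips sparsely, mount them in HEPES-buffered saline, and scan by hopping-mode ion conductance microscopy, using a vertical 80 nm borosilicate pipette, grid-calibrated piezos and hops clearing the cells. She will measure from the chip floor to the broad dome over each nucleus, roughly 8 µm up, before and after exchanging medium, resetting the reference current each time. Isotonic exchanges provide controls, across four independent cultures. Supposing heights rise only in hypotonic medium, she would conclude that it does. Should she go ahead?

Sharp, tall features can trouble a scanning pipette, so I first want to check that she can reach both surfaces she needs. The pipette's taper could meet a needle before its opening senses anything, making the needles look wider and misshapen. But 600 nm bases at 5 µm pitch leave gaps of about 4.4 µm. With a taper of a few degrees, I estimate that the pipette is roughly a micrometre wide or less at needle-top height, so it should reach the floor between them. Sparse seeding leaves that floor exposed, and her hops clear the cells.

At the other end of the measurement, the dome is broad, gently curved and about 4 µm above the needle tips. That is an easy surface for this technique, and poor rendering of the 50 nm tips would not affect it. The needles might pin the cells or alter their swelling, but her claim concerns cells on these chips, so that is part of the system under test.

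Next I wonder whether the lower conductivity of hypotonic medium could mimic a height change. Resetting the reference current deals with the changed baseline, and any remaining shift in sensing distance should be roughly tens of nanometres at most, largely cancelling between floor and dome. Referencing the floor also removes vertical offsets caused by the exchange, while the isotonic controls cover flow, elapsed time and repeated scanning. Cells may regulate their volume back down during a slow scan, but that would tend to hide a rise rather than create one.

I would tell her to go ahead as planned. None of these risks seems likely to produce a false increase, and if heights rise only in hypotonic medium, I would be fairly confident that it makes these cells taller on these chips.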